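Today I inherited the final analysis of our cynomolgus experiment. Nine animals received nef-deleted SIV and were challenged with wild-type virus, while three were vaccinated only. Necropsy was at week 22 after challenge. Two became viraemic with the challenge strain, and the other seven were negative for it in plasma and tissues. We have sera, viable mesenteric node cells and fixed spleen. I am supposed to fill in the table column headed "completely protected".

I cannot enter seven yet. An infection contained months ago might leave nothing for PCR, yet still leave Nef protein or T cells that remember it.

I need peptides covering only the Nef sequence our vaccine cannot encode, and confirmation that its deletion has not repaired. I will stimulate node cells for about 14 hours with 15-mers overlapping by 11, at 5 µg/ml, with costimulation and a secretion inhibitor. For each IFN-γ, TNF-α and IL-2 combination, I will subtract medium-only background. My cutoff starts at 0.01% and rises if events are sparse or the unchallenged animals exceed it.

I will also have spleen stained for wild-type Nef and read blind beside uninfected, vaccine-only and challenge-only sections. Unstained animals still need T cell testing.

The table needs separate columns for overt superinfection, probable controlled or cleared infection, and no evidence of infection. Reproducible traces without viraemia go in the middle. The last requires valid negatives throughout and no anti-p27 boost, with incomplete cases marked indeterminate. These assays have unknown accuracy, so I will drop "completely protected" altogether.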